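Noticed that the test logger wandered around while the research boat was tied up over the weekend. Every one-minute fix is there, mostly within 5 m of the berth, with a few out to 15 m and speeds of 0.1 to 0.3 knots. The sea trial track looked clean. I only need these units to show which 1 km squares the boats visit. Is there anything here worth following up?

No, that's normal GPS behaviour, and the logger is fine for your purpose. A stationary receiver usually wanders by a few metres, with occasional larger jumps as signals reflect off quays, buildings and rigging. Speeds of 0.1 to 0.3 knots are ordinary noise too, helped by the boat moving on its lines. Even your worst fixes are out by only 1.5% of a square's width, so they could change the square only when a boat is right on its edge.

A full weekend with no missing fixes and a clean sea trial are what you'd hope to see, so I'd go ahead and fit the units. When you process the tracks, drop the fixes inside the harbour so that time at the berth doesn't count as a visit.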